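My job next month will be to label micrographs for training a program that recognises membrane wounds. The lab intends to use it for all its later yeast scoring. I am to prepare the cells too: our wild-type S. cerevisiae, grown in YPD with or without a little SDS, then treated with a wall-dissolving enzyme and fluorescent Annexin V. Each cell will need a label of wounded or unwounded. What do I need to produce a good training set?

The program will learn whatever I call a wound. My first thought is to mark every bright patch, but digested yeast have Annexin V signal at bud scars even when nobody has stressed them. I would be teaching it to report old division sites, and every later result would inherit that error.

So I need Calcofluor white in every image. Can I just reject anything that overlaps chitin? No, because the patches that SDS adds coincide with chitin spots. Scars are rings, and I have to judge by shape.

I'll give one culture 0.02% SDS for three hours and keep a matched mock. Both go into buffered 1.2 M sorbitol with 50 µg/ml Zymolyase 100T for 90 minutes at room temperature. Then I'll wash in sorbitol buffer, allow 20 minutes in Annexin V with its calcium-containing binding buffer, and finish with Calcofluor.

Before labelling, I'll look through the mock and record how often our strain shows scar signal. Most patches should be on rings. Staining everywhere would make me suspect the digestion or dead cells. No staining would send me to the SDS sample to see whether the reagent works. After labelling, I'll compare the percentage of cells with patches outside rings between the cultures.

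Could dye uptake supply the true percentage to validate against? I'll run 2 ng/ml DAPI in YPD for 15 minutes with no addition, SDS, 20 mM EGTA, and both. I expect around one cell in ten with SDS and three in four with both. But EGTA might hold wounds open or might make SDS harsher, so neither is an exact target for the program.

I'll label a cell wounded only if it has a patch outside a ring, chitin spots included. Cells with signal only on rings go in as unwounded examples.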